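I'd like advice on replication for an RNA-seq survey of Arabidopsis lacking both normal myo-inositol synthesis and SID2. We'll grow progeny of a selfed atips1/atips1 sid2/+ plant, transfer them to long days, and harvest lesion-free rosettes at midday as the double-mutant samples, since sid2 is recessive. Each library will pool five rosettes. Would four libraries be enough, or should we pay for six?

Before counting replicates, look at how plants qualify for a pool. You're using a visible trait to certify homozygosity, which works only if the allele is recessive for that trait in that background. If the trait needs a minimum amount of signal, carriers with a little less may lose it too.

That is probably what happens with salicylic acid in atips1, where sid2 heterozygotes are clean. About two thirds of your pooled rosettes would have a functional SID2 copy. Transcripts that depend on SID2 could then appear independent of it, and more libraries would only measure the mixture more precisely.

Because this suppression is dominant, genotype every candidate before pooling and keep only sid2 homozygotes. The finding rests on one allele combination, and your PCR will also show whether it holds for yours. Four libraries is a reasonable start, and needs 20 true double mutants. They make up a quarter of the family, so raise about 120 plants for safety. Six libraries would need about 165. Freeze the rosettes separately until their genotypes are known.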